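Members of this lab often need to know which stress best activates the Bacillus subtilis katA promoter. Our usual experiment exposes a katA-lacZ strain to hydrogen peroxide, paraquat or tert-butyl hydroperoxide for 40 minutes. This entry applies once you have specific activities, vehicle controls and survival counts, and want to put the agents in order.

1. Hold off ranking by activity. Oxidants can inactivate LacZ unequally, so a strong inducer may look weak despite normal vehicle controls and survival.
2. Incubate untreated LacZ extract with each dose or vehicle for 40 minutes, including oxidant-only blanks. Withhold reducing agents until the assay, because they quench oxidants. Treated divided by vehicle activity gives retention.
3. Expose a constitutive fusion identically, measuring activity and lacZ mRNA, since its promoter might also respond. Activity dropping relative to mRNA indicates interference inside cells.
4. Accept activities only where neither test shows loss beyond replicate scatter, because safe doses are poorly documented. Otherwise, reduce the dose and retest, or compare every agent by quantitative RT-PCR.
5. Collect RNA and extract together from three independent cultures. Measure katA, lacZ and a verified steady reference, with controls lacking reverse transcriptase to reveal DNA.
6. Calculate fold as 2^(ΔCt control − ΔCt treated), where ΔCt is target minus reference Ct. Report both readouts, letting mRNA settle disagreements because it does not depend on working enzyme.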